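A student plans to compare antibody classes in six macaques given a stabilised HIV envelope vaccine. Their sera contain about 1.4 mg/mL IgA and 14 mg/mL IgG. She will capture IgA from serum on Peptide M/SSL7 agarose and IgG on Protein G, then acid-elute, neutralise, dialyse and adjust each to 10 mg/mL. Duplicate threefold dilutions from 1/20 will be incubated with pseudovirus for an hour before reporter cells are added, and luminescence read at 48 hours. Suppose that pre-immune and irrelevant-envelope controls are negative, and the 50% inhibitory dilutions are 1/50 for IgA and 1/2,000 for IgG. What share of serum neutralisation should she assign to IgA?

Your student first needs to convert the titres back to serum concentrations, because both fractions were adjusted to 10 mg/mL. Half-maximal inhibition takes 200 µg/mL of IgA and 5 µg/mL of IgG. At their natural concentrations, IgA would therefore contribute a titre of about 7 and IgG about 2,800.

If her answer proved wrong despite clean controls, the likeliest hidden cause would be IgG carried into the IgA fraction. Vaccine-induced IgG is absent from pre-immune serum and is envelope-specific, so it would pass both controls. With a fortyfold potency gap, just 2.5% IgG would explain all the apparent IgA activity. That is quite plausible after a single capture from serum containing ten times more IgG than IgA. However, it could only move the IgA share from very small towards zero. It matters for claiming that IgA neutralises at all, but hardly affects how the serum activity is divided.

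The opposite error would be selective damage to neutralising IgA, or its loss during purification. For IgA really to supply even a tenth of the activity, she would have to have underestimated its potency more than fortyfold. Both classes undergo acid elution, antibodies generally tolerate this when promptly neutralised, and adjusting the concentration corrects for simple losses in yield. An error that large is unlikely.

She should assign IgA about 0.25% at most on these measurements, from 7 divided by 2,807, with IgG accounting for essentially all the neutralisation. This assumes roughly additive activity, which she can check by seeing whether whole serum titres are near 1/2,800. I would report the IgA contribution as negligible and possibly zero. If she wants to claim that the IgA has activity of its own, she should first measure its IgG content and show that the activity survives Protein G depletion.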